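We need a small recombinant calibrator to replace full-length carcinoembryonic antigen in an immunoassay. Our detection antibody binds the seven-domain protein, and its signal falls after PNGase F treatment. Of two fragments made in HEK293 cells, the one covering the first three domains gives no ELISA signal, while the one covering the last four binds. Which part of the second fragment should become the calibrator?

The PNGase F sensitivity matters here, because it implicates a glycan, and a calibrator should carry the epitope used on the whole antigen.

Roughly, each site contributes signal according to its occupancy, multiplied by the fraction bearing a suitable glycan, multiplied by its accessibility. Sharing a sequence and host does not guarantee that these factors match between constructs. Three things follow.

First, a contribution can vanish in a large fragment yet be strong in a domain inside it. Test all seven domains beside the whole antigen, with domain-specific control antibodies. Such reversals are known from few antibodies, and their cause is unsettled.

Second, removing a contributing site should lower binding. In each positive domain, knock out every N-linked site individually, including those bearing complex glycans. Titrate and calculate R = mutant area under the curve / wild-type area. Ratios clearly below one identify candidates.

Third, a site may contribute only in the fragment. Repeat candidate knockouts, singly and together, in the whole antigen, and test a version lacking that domain. Choose the calibrator once binding falls there too. Unchanged binding means the site is incidental or others compensate.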